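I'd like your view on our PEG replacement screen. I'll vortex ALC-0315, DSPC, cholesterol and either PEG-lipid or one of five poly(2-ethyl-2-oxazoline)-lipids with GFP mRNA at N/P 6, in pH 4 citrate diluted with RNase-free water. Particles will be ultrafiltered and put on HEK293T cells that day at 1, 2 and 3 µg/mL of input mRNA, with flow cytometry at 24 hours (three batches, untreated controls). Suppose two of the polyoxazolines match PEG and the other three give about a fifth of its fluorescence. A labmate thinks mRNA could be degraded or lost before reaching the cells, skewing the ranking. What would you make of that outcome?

The mRNA first spends a short time in RNase-free, mildly acidic buffer, where hydrolysis is slow. On vortexing, protonated ALC-0315 in sixfold excess rapidly captures it, and it reaches the cells that day, largely shielded from nucleases. There is little opportunity for degradation, and any shared loss would leave the ranking unchanged.

Selective loss matters more, because dosing is by input. A poorly stabilising polyoxazoline could lower encapsulation or leave aggregates on the filter. However, assuming a roughly proportional response, three formulations would have to lose about 80% of their mRNA relative to PEG, consistently across three batches. Capture is driven mainly by the identical ionisable lipid, so recovery differences of tens of percent are plausible, but fivefold differences are unlikely without gross aggregation. Such a failure would itself count against the polymer.

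The outcome is best read as a real ranking: two polyoxazolines perform comparably to PEG in HEK293T cells and merit follow-up, while three are substantially worse in this formulation. Degradation or loss is unlikely to explain the gap. A RiboGreen measurement with and without detergent would be needed only to quote potency per encapsulated microgram or to separate packaging from cellular delivery.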